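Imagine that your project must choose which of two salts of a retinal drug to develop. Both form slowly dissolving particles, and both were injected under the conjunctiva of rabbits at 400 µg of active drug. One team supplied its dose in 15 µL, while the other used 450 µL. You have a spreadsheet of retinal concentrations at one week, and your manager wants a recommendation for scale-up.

Get both salts compared at the same small volume before you recommend either. You will want to rank the spreadsheet, because the doses match. But a concentrated injection can put several times more drug into the retina than a dilute one, enough to make the poorer salt win.

Does the direction surprise you? The big bleb certainly touches more sclera. It also meets more conjunctival blood vessels and lymphatics, and these may remove drug before it gets inside.

So, for each salt, divide 400 µg by its drug fraction times its highest injectable solids concentration. Take the larger of the two answers as your common volume, provided you can inject it reproducibly. Match the vehicle and posterior site, verify the delivered doses, and compare retinas again.

Could you simply correct the old numbers by thirty? No, because the evidence is slim and supplies no scaling law. To learn how much dilution mattered, add a group with one salt made up to 450 µL using saline. Base your scale-up decision on the matched groups.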